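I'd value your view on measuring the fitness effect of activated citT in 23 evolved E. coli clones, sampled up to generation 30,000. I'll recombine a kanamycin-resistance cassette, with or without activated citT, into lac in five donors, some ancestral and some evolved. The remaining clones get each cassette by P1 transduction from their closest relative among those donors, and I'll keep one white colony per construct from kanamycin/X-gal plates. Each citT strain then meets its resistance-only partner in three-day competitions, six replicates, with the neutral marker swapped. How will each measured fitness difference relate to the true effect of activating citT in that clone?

The measured difference equals the citT effect only if the partners are otherwise identical, so the cassette needs following through construction. In the five donors, recombineering changes little beyond lac, although an incidental mutation can be fixed whenever one colony is picked.

P1 then packages roughly 90–100 kb, carrying the cassette with neighbouring donor chromosome. In each of the 18 recipients, crossovers keep a variable stretch and discard the rest. Wherever donor and recipient differ nearby, this can introduce a donor mutation or erase an evolved one. The citT and resistance-only constructs arise from separate events, so they can inherit different flanks. Kanamycin and white colour confirm only the insertion at lac.

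Using close relatives reduces this risk without removing it. As a rough estimate, the region within reach is 4% of the genome, and a difference there would be inherited by just one partner about a fifth of the time. With 10–30 differences between donor and recipient, roughly one to four of the 18 pairs would be mismatched, depending on where the mutations actually lie. Evolved mutations often change fitness by one to several percent, enough to rival or reverse the probably small benefit of initial citT activation.

Keeping one colony fixes any mismatch, and the competitions then measure it along with citT. Six replicates only make that combined value more precise. Swapping the neutral marker controls for the marker, while a linked passenger stays with its cassette.

Most pairs should therefore approximate the true effect, but a few are likely to report citT plus a hidden mutation, in either direction, mimicking background dependence. Even an allele transferred to both partners alters the background being tested. Sequence the finished strains against their parent clones and replace mismatches, or recombineer directly into each clone. Confirm any outlier with independently constructed pairs.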